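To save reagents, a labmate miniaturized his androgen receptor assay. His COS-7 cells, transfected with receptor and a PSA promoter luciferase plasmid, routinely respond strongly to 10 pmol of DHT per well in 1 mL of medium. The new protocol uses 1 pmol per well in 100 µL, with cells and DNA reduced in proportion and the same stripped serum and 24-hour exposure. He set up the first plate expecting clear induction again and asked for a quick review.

Calculate the final concentration first: both formats contain 10 nM DHT, so his expectation is sound. Trouble arises when someone predicts a response at a lower concentration from tight receptor binding. A natural PSA promoter can respond strongly at 10 nM and barely at 1 nM, although reports vary and any lower concentration would need its own test. Here he has reduced the amount of hormone while keeping a concentration already proven with this promoter and these cells. He should read the plate as planned, checking induction against the usual vehicle wells.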